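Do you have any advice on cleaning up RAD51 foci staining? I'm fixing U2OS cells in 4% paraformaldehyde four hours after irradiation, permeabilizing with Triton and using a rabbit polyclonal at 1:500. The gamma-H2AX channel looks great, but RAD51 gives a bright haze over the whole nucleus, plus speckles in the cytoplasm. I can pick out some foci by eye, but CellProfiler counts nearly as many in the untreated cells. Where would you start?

I'd start with pre-extraction, because the nuclear haze is most likely soluble RAD51 fixed in place. Before the paraformaldehyde, give the cells 2 to 5 minutes on ice in CSK buffer with 0.2 to 0.5% Triton, then fix straight away. Pipette gently, as extracted cells lift easily, and use poly-lysine coverslips if you lose them.

The cytoplasmic speckles suggest excess or aggregated antibody. Spin both antibodies for ten minutes at top speed, block for an hour in 3 to 5% BSA, and try the primary at 1:1000 and 1:2000 overnight at 4 °C. Test those dilutions with and without extraction, on irradiated and untreated cells, and include a secondary-only coverslip. If the background persists, check it after RAD51 siRNA, and change antibody if it survives the knockdown.

CellProfiler is probably counting texture in the haze. Mask to DAPI, enhance speckles with EnhanceOrSuppressFeatures, and use one fixed threshold for all conditions, since automatic thresholds tend to find spots even in empty nuclei.

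Untreated U2OS cells do have some real foci, and only S and G2 cells respond, so pulse with EdU or co-stain for cyclin A and score the positive nuclei with five or more foci. A coverslip fixed four to six hours after 10 Gy makes a good positive control for setting the threshold.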